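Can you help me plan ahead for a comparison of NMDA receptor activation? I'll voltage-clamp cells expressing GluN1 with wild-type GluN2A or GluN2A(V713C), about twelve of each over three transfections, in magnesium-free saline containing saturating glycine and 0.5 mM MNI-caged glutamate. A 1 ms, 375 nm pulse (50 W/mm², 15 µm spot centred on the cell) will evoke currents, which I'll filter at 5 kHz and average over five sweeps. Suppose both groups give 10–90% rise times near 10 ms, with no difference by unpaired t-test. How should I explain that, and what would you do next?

If matching rise times were misleading, the likeliest hidden cause would be glutamate delivery setting the pace in both groups. For binding to take most of 10 ms, with an association rate of roughly 5–10 million per molar per second, glutamate would have to reach only a few tens of micromolar.

The flash, however, delivers 5 J/cm², or about 10¹⁹ photons/cm². Even allowing for MNI's weaker absorption at 375 nm and modest quantum yield, that should photolyse much of the cage in the spot, giving roughly a few hundred micromolar glutamate. Binding should then take about a millisecond, and neither the pulse nor the 5 kHz filter would add much.

Diffusion could also shape the current if much of the membrane lay outside the spot. A 15 µm spot covers most of a compact cell, though, and clearance takes roughly tens of milliseconds, so this should be minor unless the cells are large or widely spread. A rise near 10 ms is also reasonable for GluN2A gating.

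The best explanation is therefore that V713C causes no detectable change in activation speed at near-saturating glutamate. The difference should be reported with its confidence interval, since a nonsignificant t-test alone does not establish equivalence. Next, measure glutamate concentration–response curves and deactivation after brief pulses by fast perfusion, because altered affinity or unbinding could leave this rise time unchanged. Doubling the cage concentration in a few cells would cheaply confirm saturation, with little change in rise time expected.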